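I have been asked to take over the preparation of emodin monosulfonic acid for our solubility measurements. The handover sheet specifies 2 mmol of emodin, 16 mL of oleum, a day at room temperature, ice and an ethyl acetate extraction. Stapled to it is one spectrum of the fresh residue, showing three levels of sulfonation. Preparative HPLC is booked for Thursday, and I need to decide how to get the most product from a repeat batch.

Before designing a gradient, I should ask whether this mixture will still exist on Thursday. Away from excess sulfur trioxide, sulfonation can run backward. My instinct says that the most crowded group will leave and the rest will stay, but that instinct only ranks the groups. Emodin actually goes all the way to one monosulfonic acid, with the disulfonated material disappearing too.

So I will take a timed starting spectrum, then stir all the residue in acetonitrile/hexane for about three hours at room temperature. I will skip any base wash or exhaustive drying, since traces of acid and water may be responsible, although that is unproven.

At one and three hours I need spectra covering both layers and any precipitate. Integrals per proton, compared with an internal standard, will tell me whether product is accumulating and whether free emodin is appearing.

Once the di and tri signals are absent, silica with 10:1 ethyl acetate/ethanol should suffice. I can probably trade the HPLC booking for two-dimensional NMR time to assign the position.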